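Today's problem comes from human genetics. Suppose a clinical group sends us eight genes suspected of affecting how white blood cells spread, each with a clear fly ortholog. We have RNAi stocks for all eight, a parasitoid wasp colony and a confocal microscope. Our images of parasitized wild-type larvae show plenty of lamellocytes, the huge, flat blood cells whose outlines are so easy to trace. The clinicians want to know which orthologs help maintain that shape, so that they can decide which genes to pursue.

Your most important decision is the driver, and you should choose Tep4-Gal4, Bloomington 76750. You may know it as a progenitor driver, but it is also active in lamellocytes.

Why not take a lamellocyte marker? Well, atilla-Gal4 and msnF9-Gal4 switch on only during differentiation. These cells form in about two days, and RNAi does nothing to protein already made, so a real hit could look normal. Besides, atilla-Gal4 is weaker than Tep4-Gal4 in lamellocytes themselves. HmlΔ-Gal4 is off in them, and Hemese-Gal4 also acts in plasmatocytes.

So, first, cross Tep4-Gal4 with UAS-Lifeact-GFP to at least two hairpins per ortholog, starting at 25°C. Luciferase RNAi is your negative control. Your positive control is frl, Rac2 or Cdc42 RNAi, which turns lamellocytes into stars. Resist using WAVE or Arp2/3, because lamellocytes look normal without them.

Second, infest the larvae and bleed them at third instar. Leave out prepupae, whose lamellocytes are bigger and longer. Give the cells an hour on glass coated with 0.5 mg/ml concanavalin A, fix them, and stain with phalloidin and anti-Atilla.

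Third, measure area and circularity, which is 4π × area / perimeter². Count dorsal ruffles too, since they can increase within an unchanged outline.

Fourth, stain for the target wherever you have an antibody. It should largely vanish from lamellocytes and remain in the plasmatocytes next door. Check that Atilla and GFP hold steady, so that you can trust cell identity and driver activity.

Remember that depletion is established for Frl and WAVE, and your eight need their own checks. The driver ranking rests on reporter brightness, and the benefit of starting early is an inference. If lamellocytes become scarce, retest with a later driver. And run an encapsulation assay before you tell the clinicians anything about immunity.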